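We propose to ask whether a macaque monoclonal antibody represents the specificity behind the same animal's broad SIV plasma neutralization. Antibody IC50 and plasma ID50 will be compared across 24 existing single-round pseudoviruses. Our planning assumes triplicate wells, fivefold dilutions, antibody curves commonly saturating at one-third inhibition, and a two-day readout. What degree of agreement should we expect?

My concern as reviewer is that the endpoint requires a larger response than many of your positives will give. Such requirements remove an entire category of real signals, and the output gives no hint of them. Protein database searches do this when they allow only two uncut sites per fragment: the longer products of a hurried digestion are never scored.

Expect poor agreement, since a curve saturating at one third has no IC50. You might then invoke a second specificity unnecessarily.

In HIV-1, an antibody can match the plasma's specificity while plateauing below half on most plasma-sensitive viruses. For SIV this is only a suspicion, so please test it. Estimate plateaus freely and, if several are low, use the concentration giving 20% absolute inhibition throughout. Verify that an irrelevant antibody gives no IC20 and that weak antibodies don't turn broad. If the specificity is shared, IC20 calls should overlap the plasma's, and the values should show a strong inverse rank correlation with ID50.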